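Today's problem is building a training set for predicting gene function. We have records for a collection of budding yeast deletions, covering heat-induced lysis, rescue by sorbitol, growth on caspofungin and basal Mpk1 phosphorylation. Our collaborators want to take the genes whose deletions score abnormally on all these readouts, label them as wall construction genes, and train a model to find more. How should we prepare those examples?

Each of these readouts reports stress on the wall, and stress depends on the pressure inside as well as the wall itself. A cell hoarding glycerol can score on all of them while building extra wall. Give its gene a construction label, and you teach your model to confuse two processes.

So we earn each label with three experiments. First, we expose washed, growing cells to Zymolyase 20T at 150 µg/ml in water, starting near A600 0.7, and watch the proportional fall in absorbance against wild type and no-enzyme controls. Next, we measure their unstressed glycerol content, adjusted for density, with fps1Δ showing us what retention looks like. Finally, we knock out both GPD1 and GPD2 and repeat the original readouts.

Fast digestion, normal glycerol and no suppression earn the wall label. The opposite pattern earns a glycerol homeostasis label. Conflicting or untested cases stay out of training, since even faulty walls can become hard to digest. We don't know how common the pressure cases are, so we cannot dismiss them as rare noise.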